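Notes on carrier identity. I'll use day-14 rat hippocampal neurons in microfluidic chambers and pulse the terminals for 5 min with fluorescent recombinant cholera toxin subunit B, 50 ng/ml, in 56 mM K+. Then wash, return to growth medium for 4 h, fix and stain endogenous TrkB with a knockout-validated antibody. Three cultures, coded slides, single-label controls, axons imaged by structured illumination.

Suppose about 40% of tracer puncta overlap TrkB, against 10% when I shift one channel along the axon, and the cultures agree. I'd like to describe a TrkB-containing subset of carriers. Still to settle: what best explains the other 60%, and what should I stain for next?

Cholera toxin B binds the ganglioside GM1, so it follows internalised membrane whether or not TrkB is present. Depolarisation promotes uptake by several routes, and four hours allows sorting into different retrograde organelles. Allowing for chance overlap, roughly a third of puncta are specifically associated with TrkB, calculated as (40 − 10)/(100 − 10).

One risk is that unstained carriers contain undetected TrkB. Knockout validation establishes specificity but not sensitivity, and a small vesicle may hold few accessible receptors. For every carrier to contain TrkB, however, staining would have to miss about two thirds of them. That is possible, but a general membrane tracer gives little reason to expect universal TrkB loading. Missed receptors probably explain part of the remainder, making the measured fraction a likely underestimate.

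Another risk is that some puncta are surface tracer. Fluidic isolation and washing limit free tracer, while membrane diffusion would cover only roughly 100 µm in four hours. This should be minor in axon segments several hundred micrometres from the pulsed compartment.

The description of a subset with detectable TrkB is therefore justified. The other 60% most likely comprises a mixture of late endosomes, multivesicular bodies and autophagic carriers with little or no TrkB, although these data cannot apportion them. The next stains should be Rab7 and LC3, each alongside tracer and TrkB with the same shift control. Both can also mark TrkB carriers, so positive and negative puncta should be compared. A second TrkB antibody against a different epitope would help gauge missed receptors.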